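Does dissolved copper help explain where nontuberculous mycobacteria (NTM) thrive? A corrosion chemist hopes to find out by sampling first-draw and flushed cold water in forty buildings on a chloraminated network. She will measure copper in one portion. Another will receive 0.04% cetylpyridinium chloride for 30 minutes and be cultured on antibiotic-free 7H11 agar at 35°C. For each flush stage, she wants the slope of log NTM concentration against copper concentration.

Start from what forms a colony. A plate representing water volume V carries M colonies identifiable as NTM and U others, so the observed count is C = M + U. Writing f = M ÷ C gives M = C × f, and therefore:

log(M/V) = log(C/V) + log f.

Least-squares slopes add in the same way. The slope she wants equals the slope from raw counts plus the slope of log f against copper. Raw counts suffice only if that last slope is zero.

She cannot assume so. In one chloraminated city system cultured this way, the fraction confirmed by MALDI-TOF mass spectrometry is below 0.1 in first draws from the highest-count taps, while low-count buildings yield mostly NTM. A comparable spread in her buildings would shift the highest points by a log unit or more, enough to create or conceal a trend.

She must therefore learn whether f is near one. She should acid-fast stain about 20 random colonies each from first-draw and flushed plates, beside a known NTM. If nearly all stain, and a few are identified as NTM, C can stand for M.

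Otherwise, f needs estimating. A random subset represents its plate, so she should pick at least 10% of each sample's colonies that way. Identification is by MALDI-TOF with bead extraction and a mycobacterial library, accepting Bruker Biotyper scores of at least 1.6. Because a missing match does not exclude a mycobacterium, unmatched isolates are stained, and acid-fast ones have hsp65 or rpoB sequenced. With k NTM among n isolates analyzed:

adjusted concentration = (C ÷ V) × (k ÷ n).

Nothing in this expression counts NTM that failed to grow or escaped identification, so a low value does not establish scarcity. When k is zero, the sample should enter the model as below its detection limit.

She should fit the slope to the adjusted concentrations and show the raw fit beside it, reporting both counts and how many picks were unidentified or did not regrow.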